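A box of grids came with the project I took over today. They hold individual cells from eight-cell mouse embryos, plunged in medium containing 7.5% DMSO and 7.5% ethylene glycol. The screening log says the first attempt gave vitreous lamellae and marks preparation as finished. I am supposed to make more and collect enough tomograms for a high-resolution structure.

Success on the first attempt tells me only that the dose was sufficient. Nobody looked for the minimum, and anything beyond it sacrifices contrast and alignment accuracy without showing up as bad ice. Before making more, I will step the concentration down until crystals appear, then return to the last reliable level. For isolated cells at this stage, I expect that to be 2.33% of each agent, with incomplete vitrification at 1.75% of each. The logged recipe is meant for intact embryos and supplies about triple what I need.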